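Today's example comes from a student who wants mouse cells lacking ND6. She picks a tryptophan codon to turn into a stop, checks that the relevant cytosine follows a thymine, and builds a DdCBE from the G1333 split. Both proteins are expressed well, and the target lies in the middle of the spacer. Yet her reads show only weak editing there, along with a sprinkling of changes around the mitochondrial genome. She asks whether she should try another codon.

Results like hers arise because the two deaminase halves are not interchangeable. Their placement influences which strand gets edited, probably by setting how the reassembled enzyme faces the helix. Meanwhile, abundant enzyme edits places it was never aimed at. Another codon could leave her with both problems.

So begin by finding the strand. A tryptophan stop needs an edit on the noncoding strand. For most mouse mitochondrial genes that is the heavy strand, but ND6 runs the other way, so her cytosine is on the light strand.

Now here is the part to remember. G1333-C goes on the TALE recognizing the strand opposite the cytosine. For her, that means the heavy-strand TALE, with G1333-N on the light-strand TALE. Each protein reads targeting signal, TALE, deaminase half, uracil glycosylase inhibitor.

She should make two TALEs for each side, keeping the target central in spacers of 14–20 base pairs with few competing cytosines. She then tests the predicted orientation against the reverse, sequencing sorted cells a week later. That check matters, because support for light-strand targets is limited. Don't assume the rule extends to G1397, zinc fingers or the edges of a spacer.

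With orientation settled, she compares the four pairings across the entire mitochondrial genome, marking down any with off-target sites above 5% heteroplasmy. For precision, she takes the average cytosine-to-thymine frequency away from the target and divides by the untreated value.

What if that comes out at five or ten? She makes less editor. A hammerhead ribozyme between the stop codon and polyadenylation signal will do it, as will joining the monomers through T2A, and together they can reach background. Cloning both halves in one plasmid may require bacterial expression of the inhibitor DddIA.

Finally, she remeasures target editing, since it may drop, and allows around four rounds to approach homoplasmy.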